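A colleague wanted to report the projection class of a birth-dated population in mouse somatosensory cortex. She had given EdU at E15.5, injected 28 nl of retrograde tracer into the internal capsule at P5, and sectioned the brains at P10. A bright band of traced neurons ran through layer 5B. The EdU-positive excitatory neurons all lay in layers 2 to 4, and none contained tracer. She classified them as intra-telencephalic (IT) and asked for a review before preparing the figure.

Her classification is sound, and she can proceed with the material she has.

Calling untraced neurons IT causes trouble when the sample includes early-born, deep-layer cells. Small internal capsule injections chiefly label neurons born at E13.5 and leave out the E12.5 cohort, which also lacks callosal labeling. Counting that cohort as IT can invert the apparent order in which IT and extra-telencephalic (ET) neurons arise. Such an experiment needs positive IT identification, by saturating the corpus callosum with tracer at P5, before transient axons are lost.

Here, the neurons were labeled at E15.5 and all sit in layers 2 to 4. ET neurons in this area reside in layers 5 and 6, so her sample contains no early deep-layer population to misassign. Upper-layer excitatory neurons are IT, including those whose mature axons stay within one hemisphere. A callosal injection would not change the assignment.

She can finish in the ordinary way.

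1. Record the injection site and show the layer 5B band, which documents successful uptake and transport.
2. Draw layer boundaries from a nuclear counterstain, independently of the EdU channel.
3. Apply the same EdU threshold and criteria for excitatory neurons to every section.
4. For each animal, divide the EdU-positive excitatory neurons in each layer by the total across layers, and report that none carried tracer.
5. Summarize across animals, noting their litters, since littermates shared one EdU exposure.
6. Describe the population as upper-layer IT neurons labeled at E15.5, and state how embryonic age was counted.

The legend should explain that the assignment rests on laminar position and birth date, with the absence of subcortical tracer in agreement. No additional surgery is needed for this figure.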